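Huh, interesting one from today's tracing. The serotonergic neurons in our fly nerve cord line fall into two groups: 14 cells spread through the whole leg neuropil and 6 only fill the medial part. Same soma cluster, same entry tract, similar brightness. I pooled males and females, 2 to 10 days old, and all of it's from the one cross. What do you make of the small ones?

My first bet is a sex difference, since you pooled the sexes and a shared cluster and tract would fit one cell type with two forms. A separate medial subtype is a close second. Similar brightness makes poor labelling less likely, though it can't show that the cells grew normally.

Before tracing more, list all 20 cells by animal, sex, age, segment and side, and see where the six fall.

- If they all come from one sex, dimorphism is likely. Confirm it in sexed flies, then check for fruitless or doublesex expression.
- If both forms occur in one hemineuromere, or the same segment of one fly, you may have two types. Multicolour labelling should show them side by side repeatedly.
- If they belong to one leg segment, they may be serial homologues with different arbors, so compare within segments.
- If they're all from the youngest flies, suspect maturation or slow reporter accumulation, and compare days 2 and 10.
- If they follow none of these and their lateral edges vary, the driver may be stunting some cells. It's unclear how often lines do this, so check whether other cell types it labels are shorter than in other lines.

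Take a look at the lateral neuropil in the raw stacks with the contrast raised, too. Faint continuing branches would mean incomplete tracing.

If sex and age weren't recorded per fly, the abdominal ganglion may offer clues to sex, but a fresh cross is cleaner. Collect about ten of each sex at five days, co-stain for serotonin to confirm both forms are serotonergic, and score blind. Since that cross shares your driver, call the medial form putative until you find it with an independent driver or in the MANC or FANC connectome, matching cells by soma and tract.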